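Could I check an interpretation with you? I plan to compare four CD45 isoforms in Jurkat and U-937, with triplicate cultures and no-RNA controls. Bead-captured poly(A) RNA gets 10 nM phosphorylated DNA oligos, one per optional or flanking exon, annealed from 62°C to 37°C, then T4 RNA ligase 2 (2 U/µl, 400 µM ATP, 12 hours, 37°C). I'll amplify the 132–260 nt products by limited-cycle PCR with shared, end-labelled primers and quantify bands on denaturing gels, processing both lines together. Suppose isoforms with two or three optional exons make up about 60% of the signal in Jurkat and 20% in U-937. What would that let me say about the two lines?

The main thing I'd weigh is that each optional exon adds a ligation, so incomplete joining compounds against the longer isoforms. At an illustrative 80% per join, a product needing four joins is recovered about half as well as one needing a single join. PCR may also favour the shorter products, although limited cycling over 132–260 nt should keep that modest, and end-labelling avoids extra signal from length.

These biases could shift the percentages, but both lines share the same oligos, junctions and processing. Your result is a sixfold difference in the ratio of long to short forms, 1.5 against 0.25, and a common bias largely cancels in that comparison. To create the difference from identical samples, with about two extra joins in the long forms, ligation would have to be roughly 2.5 times less efficient per join in U-937. That is implausible for purified RNA treated in parallel with ample ligase for 12 hours.

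You could therefore say that Jurkat's CD45 mRNA is substantially shifted towards isoforms with two or three optional exons, while U-937 favours the shorter forms by comparison. Provided the no-RNA lanes are blank, report about 60% and 20% as shares of signal from the four isoforms assayed. You would only need a defined mixture of transcripts for calibration if you wanted to quote them as exact molecular fractions.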